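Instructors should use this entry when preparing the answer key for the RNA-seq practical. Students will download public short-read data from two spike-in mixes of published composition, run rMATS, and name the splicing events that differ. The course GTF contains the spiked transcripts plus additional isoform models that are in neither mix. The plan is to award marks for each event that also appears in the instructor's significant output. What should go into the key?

1. Do not copy the significant output into the key. rMATS makes candidates from the additional models, and with spike-ins about a fifth of the resulting calls can be false, even at stringent cutoffs.
2. Run the same alignments again with only transcripts present in either mix, and match by coordinates. This isolates the calls that the course GTF adds.
3. View about 20 of these, pooling the mixes and checking split reads at every defining junction. The additions include real events, so students should not lose marks for all of them.
4. Test every call against the published composition, requiring each path to fit at least one spiked transcript. Whether a false call draws on another isoform's reads or misplaces an exon boundary, it fails this test in the same way.
5. If many calls fail, prepare an EventPointer BAM demonstration, since it stays stable and makes fewer false calls with surplus models. Run it before class, as it takes about 30 times longer.
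6. Put the events that pass step 4 in the key, and use the failures for discussion.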